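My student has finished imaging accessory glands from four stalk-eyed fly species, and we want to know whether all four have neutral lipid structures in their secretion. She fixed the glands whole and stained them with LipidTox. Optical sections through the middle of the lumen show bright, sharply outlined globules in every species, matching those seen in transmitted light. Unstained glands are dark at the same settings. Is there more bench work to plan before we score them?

You can score all four as present with the images you have. The weakness of staining whole glands appears when a species gives a faint or dark lumen. Its wall may have kept the dye out, so the glands need puncturing and restaining before that darkness can be read as absence. None of your species is in that position. Bright globules inside each lumen show that the dye got through, and the unstained controls rule out autofluorescence as their source.

Spend the remaining effort on ordinary documentation. Choose a representative optical section for each species, with the epithelium visible so that readers can see that the globules lie inside the lumen. Pair it with the transmitted-light view and an unstained control displayed at the same settings. Record the fixation, dye dilution, male age and number of glands examined.

Then report that luminal structures staining for neutral lipid occur in all four species. Keep the claim to presence, since brightness alone would not establish which species makes the most lipid.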